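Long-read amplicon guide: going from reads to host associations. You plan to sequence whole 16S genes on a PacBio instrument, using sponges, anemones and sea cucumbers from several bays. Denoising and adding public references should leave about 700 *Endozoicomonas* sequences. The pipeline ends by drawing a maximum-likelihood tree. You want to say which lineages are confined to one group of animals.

**Problem:** The default tree will look more decisive than the data are. Full gene length doesn't prevent this. With hundreds of near-full-length sequences from this genus, likelihood, parsimony and Bayesian trees conflict, pair by pair, on about two-thirds of their splits.

**Cause:** This is unknown. The bacteria can carry divergent 16S copies, but the conflict occurs within a single copy type too.

**What to do:** Export the sequences and classify them, references included, by copy type. Differences among copies in one genome are a starting point. Keep the dominant type and count what each host loses. That is a reasonable precaution of unproven value, and it won't resolve the tree.

Realign with outgroups, run all three methods on that alignment, and confirm Bayesian convergence. Measure the fraction of splits each pair doesn't share, then compute the strict consensus, which drops any clade missing from any tree.

**Reading the output:** A mostly collapsed tree is expected, and several host-specific clades typically remain. Call a surviving clade specific when it comes from one host group alone, across several species and bays. Mark collapsed groupings as unresolved.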